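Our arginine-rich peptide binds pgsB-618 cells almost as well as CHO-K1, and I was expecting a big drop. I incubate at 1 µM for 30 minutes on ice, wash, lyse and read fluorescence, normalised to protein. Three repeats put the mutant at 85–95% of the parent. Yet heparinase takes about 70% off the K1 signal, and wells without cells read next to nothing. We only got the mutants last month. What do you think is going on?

My best bet is that your "mutants" are making heparan sulfate (HS). The heparinase result says most K1 binding depends on it, and the empty wells argue against sticking to plastic, so treat the comparison as inconclusive until you have checked the new line.

1. The stock may be mislabelled, mixed with wild type or overgrown by revertants. At 85–95% of parent, most of the culture would have to be affected, but even a low-passage stock can contain HS-positive cells that take over within weeks. Lysates hide the mixture, and repeats from one stock share the error.

2. The cells may be correct but leaky. The pgsB defect is in galactosyltransferase I, and residual activity can leave some glycosaminoglycan, although I wouldn't expect nearly normal binding. The xylosyltransferase mutant pgsA-745 is a good independent comparison.

3. The peptide may bind something else, with heparinase misleading you through protease contamination or cell damage. Compare a fresh lot against a mock digest with identical buffer, time and temperature.

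The quickest test is your usual assay on both lines, with and without heparinase. At the same passage, stain both with 10E4 for flow cytometry. Detach with EDTA, since trypsin strips proteoglycans, use an anti-mouse IgM secondary, and include digested K1 as your negative control.

If the mutant stains like K1 and loses about 70% of its binding after digestion, thaw your earliest vial or request an authenticated replacement, staining either before use. Two peaks indicate a mixed culture: subclone at 0.5–1 cell per well, confirm single colonies and stain about twenty. Keep a negative clone and a positive sibling for comparison, freeze early and restain alongside experiments.

One weak peak that disappears with heparinase suggests leakiness. If it is uniformly 10E4 negative and its binding resists digestion, the mutant is probably right and is binding through something else. In that case, once the enzyme checks out, try sialidase and titrate the peptide from 0.1 to 1 µM, since lower concentrations favour the higher affinity sites.

Before setting up, look at your existing fluorescence and protein values separately, because low protein in the mutant wells can inflate the ratio. Also, species testing won't settle the identity question, as both lines are CHO.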